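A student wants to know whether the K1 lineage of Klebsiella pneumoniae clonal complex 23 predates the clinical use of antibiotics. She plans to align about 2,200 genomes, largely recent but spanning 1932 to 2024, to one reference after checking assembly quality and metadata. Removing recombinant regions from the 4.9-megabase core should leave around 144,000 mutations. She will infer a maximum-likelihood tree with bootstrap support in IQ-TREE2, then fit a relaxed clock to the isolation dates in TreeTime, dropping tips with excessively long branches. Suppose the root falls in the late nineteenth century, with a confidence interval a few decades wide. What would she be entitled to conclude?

The first question is whether the root date reflects real temporal signal. Most genomes are recent, so a few old isolates may strongly influence the rate, and TreeTime will return a date even when the clock is weak. At a rough bacterial rate of one or two substitutions per genome per year, however, 92 years represents about 100 to 200 substitutions, which is readily measurable. The 144,000 mutations are spread over the whole tree, averaging about 65 per genome, and are compatible with that scale.

The old isolates also have a handling history. Storage and subculture can add mutations, making them look more evolved than their dates imply. Reference mapping, recombination masking and removal of long branches likewise alter branch lengths as well as removing errors. These effects could shift the root by years or a few decades, and the reported interval will not capture all of that uncertainty.

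To overturn the conclusion, though, they would have to move the root forward by about half a century, past the arrival of sulfonamides in the mid-1930s and penicillin in the 1940s. The sampling itself prevents this: if the 1932 isolate belongs to the lineage, the common ancestor must have existed by 1932, whatever the clock model. Laboratory mutations cannot change that bound. Only a wrong date or identity could, which makes that isolate's provenance and tree position worth confirming during her metadata checks.

She would be entitled to conclude that the sampled K1 lineage predates clinical antibiotic use, with its most recent common ancestor probably living in the late nineteenth century. The precise date is more model-dependent than that ordering, and refitting without the oldest tips would show by how much. The lineage itself could be older than the sampled ancestor, and the result does not date its individual virulence or resistance traits.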